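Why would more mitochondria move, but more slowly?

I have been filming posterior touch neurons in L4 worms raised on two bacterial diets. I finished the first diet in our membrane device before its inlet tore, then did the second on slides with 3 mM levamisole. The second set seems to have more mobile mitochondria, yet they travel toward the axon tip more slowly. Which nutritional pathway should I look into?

Rule out the levamisole first, because it can produce both changes. At 3 mM, expect about twice the moving fraction and about three quarters of the anterograde speed you would get with drug-free restraint. The rise in moving fraction also occurs inside a membrane device, so a lack of compression would not explain it.

Once the device is repaired, take L4s from one diet and image about 15 each with membrane only, drug only, and both. Hold device pressure, axonal region, movie length, and movement threshold fixed. Calculate moving divided by total for each animal, then use ANOVA with corrected pairwise comparisons. Analyze speed separately for each direction. A combined group that tracks the drug-only group implicates levamisole, whereas one that tracks the membrane-only group points to mounting. This check matters because the expected sizes rest on limited evidence.

Then repeat both diets without drug. If slides are your only option, redo both with equal dose and exposure time. Statistics cannot rescue the current comparison, because diet and immobilization changed together.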